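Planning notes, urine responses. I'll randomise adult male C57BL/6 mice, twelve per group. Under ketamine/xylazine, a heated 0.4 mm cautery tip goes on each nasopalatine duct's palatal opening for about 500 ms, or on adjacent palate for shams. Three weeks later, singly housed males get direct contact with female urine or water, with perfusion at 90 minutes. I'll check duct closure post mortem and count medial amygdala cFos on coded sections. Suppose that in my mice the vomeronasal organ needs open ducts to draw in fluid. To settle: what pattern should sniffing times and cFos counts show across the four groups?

The cautery goes on the oral end of each duct, which matters because a general loss of smell could also reduce urine investigation and amygdala activation. For that to happen, the injury would have to reach the main olfactory epithelium or obstruct nasal airflow. A 0.4 mm tip applied for half a second makes a small, local burn at the front of the palate, whereas that epithelium lies millimetres away, high and far back in the nose. Odours still arrive through the nostrils, and three weeks allows swelling to resolve. Shams share the anaesthesia and a comparable burn. General smell loss is therefore an unlikely explanation for a group difference.

With closure confirmed, the expected deficit is in drawing urine's nonvolatile cues into the vomeronasal organ. Shams given urine should investigate longest and have the highest medial amygdala cFos counts. Both water groups should show brief sniffing and similarly low counts. Cauterised males given urine should have clearly fewer cFos cells than urine-exposed shams, closer to the water baseline, and should probably spend less time in sustained investigation. They can still smell urine volatiles, so they may well sniff urine more than water, and sniffing may fall less sharply than cFos.

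The comparison to test for each measure is the surgery-by-stimulus interaction, with the mouse as the unit. The urine-minus-water increase should be large in shams and blunted after duct closure.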